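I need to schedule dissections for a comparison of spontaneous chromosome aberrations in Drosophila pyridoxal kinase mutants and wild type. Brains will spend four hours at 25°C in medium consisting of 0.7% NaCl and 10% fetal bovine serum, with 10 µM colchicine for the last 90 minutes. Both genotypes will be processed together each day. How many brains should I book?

Day-to-day variation might seem troublesome, but processing the genotypes together balances it.

My numbers assume that one preparative step works equally in two kinds of tissue. If the defect being studied weakens that step, one group can yield less and need more material.

I know that can happen with this mutant. In 1% glucose, about 40% of its mitotic cells keep spindles despite colchicine. The answer there is 1.7 mM tyrosine throughout, which halves resistance and, unlike pyridoxal phosphate, doesn't detectably alter breakage.

That resistance requires added sugar, though, and my medium has none. Both genotypes will lose their spindles, so I need neither tyrosine nor an allowance for failed arrest. I'll book the usual minimum of eight brains per genotype, aim for 800 metaphases in each group, and calculate aberrations per 100 metaphases for each brain.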